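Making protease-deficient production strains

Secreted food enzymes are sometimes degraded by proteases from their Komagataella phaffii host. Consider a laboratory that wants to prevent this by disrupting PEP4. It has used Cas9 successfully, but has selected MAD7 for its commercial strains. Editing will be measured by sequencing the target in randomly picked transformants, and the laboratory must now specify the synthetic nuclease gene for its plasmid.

The coding sequence and nuclear localization signal must be specified as a pair. The familiar Cas9 combination of human codons and SV40 usually leaves MAD7 nearly ineffective in this yeast. Replace SV40 with the host's Set7 signal, fused in frame at the C terminus. Copy a human-codon sequence validated with Set7 exactly, or compare several, because different optimizations vary severalfold in editing. Evidence across loci and vectors is thin, so first target GUT1, score 40–70 colonies for poor glycerol growth, and sequence several to confirm that the pair works.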